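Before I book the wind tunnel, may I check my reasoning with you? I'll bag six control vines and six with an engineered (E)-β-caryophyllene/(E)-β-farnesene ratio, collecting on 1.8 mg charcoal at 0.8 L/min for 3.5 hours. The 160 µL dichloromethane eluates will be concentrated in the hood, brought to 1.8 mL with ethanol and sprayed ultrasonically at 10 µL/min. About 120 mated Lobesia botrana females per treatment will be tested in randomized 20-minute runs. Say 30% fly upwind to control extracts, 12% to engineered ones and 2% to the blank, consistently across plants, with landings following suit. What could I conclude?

Let's begin with what a female responds to, which is the whole sprayed extract plus solvent. She cannot see or touch the vine, and the 2% blank tells us that solvent and airflow alone do little. If the two odours were equally attractive, we would expect about 30% for both, so a consistent 12% is a real difference.

Could preparation create it? Evaporation in the hood loses the lighter volatiles, but both groups get the same treatment, and our two sesquiterpenes have broadly similar volatility. Their ratio should largely survive concentration and spraying. Each run uses 200 µL, or about 23 minutes of collected emission delivered over 20 minutes, so the dose is also near the natural rate before losses.

Could the engineered vines differ in more than the ratio? Changing it necessarily changes at least one compound's absolute amount, and other volatiles might shift too. An unrelated change would have to more than halve attraction consistently across plants, which makes the intended change the likelier cause, although these flights alone cannot separate them.

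We could conclude that engineered-vine odour is less attractive to mated females, with about 60% fewer upwind flights, while remaining more attractive than the blank. That supports the ratio explanation and justifies booking the tunnel. To claim that the ratio itself is responsible, we would check the final extracts by GC–MS and restore the control ratio at a matched dose. Reduced egg laying or vineyard damage would need separate testing.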